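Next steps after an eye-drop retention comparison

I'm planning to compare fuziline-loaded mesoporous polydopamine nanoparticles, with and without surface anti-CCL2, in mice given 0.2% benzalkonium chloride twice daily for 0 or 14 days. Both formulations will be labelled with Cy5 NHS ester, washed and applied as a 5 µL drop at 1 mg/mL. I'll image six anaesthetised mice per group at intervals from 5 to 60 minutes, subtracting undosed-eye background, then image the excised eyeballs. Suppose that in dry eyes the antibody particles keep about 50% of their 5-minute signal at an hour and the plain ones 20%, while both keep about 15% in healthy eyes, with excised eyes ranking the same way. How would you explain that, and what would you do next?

My first thought is what the polydopamine does to the dye. It absorbs broadly and quenches nearby Cy5, while dye on antibody lysines sits further out, so the two formulations may differ considerably in brightness. But each eye is compared with its own 5-minute signal, which cancels any constant factor. To turn 20% into 50%, brightness would have to rise about 2.5-fold within the hour, specifically for antibody particles in dry eyes. Polydopamine can also adsorb dye and release it later, but washing limits that, and the matching healthy-eye results argue against a large difference in label behaviour.

Then I consider what else benzalkonium chloride does. It damages the epithelium, disturbs mucins and may leave a cationic residue that holds negatively charged particles. Anaesthesia also suppresses blinking and tearing. However, both formulations meet those conditions, and the plain particles only move from 15% to 20%, so general stickiness or slow drainage explains little. The excised eyeballs also argue against the signal being merely on lids and fur.

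The antibody itself does more than recognise CCL2. It adds a protein coat and an Fc region, either of which could favour attachment to inflamed tissue. The healthy eyes can't exclude that, although CCL2 is a reasonable anchor, since it is induced by inflammation and, despite being secreted, can be held on surface glycosaminoglycans.

I would read this as real, disease-dependent retention conferred by the antibody, about 2.5 times that of plain particles at an hour, most likely through CCL2 binding. Next I would compare isotype-IgG particles at matched coating density and pre-block with free anti-CCL2, expecting both to bring retention towards 20%. I would then measure fuziline in cornea and conjunctiva by LC-MS, and test corneal staining and tear production in mice dosed awake, including drug-free antibody particles to separate CCL2 neutralisation from improved delivery.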